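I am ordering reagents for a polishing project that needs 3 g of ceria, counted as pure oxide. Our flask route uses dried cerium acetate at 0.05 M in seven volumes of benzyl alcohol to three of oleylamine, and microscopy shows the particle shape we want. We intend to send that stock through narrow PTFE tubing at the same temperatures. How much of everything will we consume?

Add a water feed to your design, and let that water boil inside the reactor. Stock pumped by itself clogs hot tubing, which would make any consumption estimate meaningless. Steam appears to keep the droplets moving, so start without back pressure. That explanation is unproven, and pressurized running has not been characterized.

The streams should meet unheated, with stock at 2 mL/min and water at 1.5 mL/min. Run them through 1 mm bore tubing, giving 3 m to 120 °C, 3 m to 180 °C and 3 m to cooling. Tie the open outlet into a vented collector in a shielded fume hood.

For purchasing, assume you recover about three-quarters of the cerium. Your target then takes around four hours, consuming 480 mL of stock and 360 mL of water. That stock requires 24 mmol of acetate, 336 mL of benzyl alcohol and 144 mL of oleylamine. Buy extra, along with ethanol and cyclohexane for washing.

Verify recovery on an early sample using thermogravimetry. Image it too, since the shape should carry over while the size increases.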